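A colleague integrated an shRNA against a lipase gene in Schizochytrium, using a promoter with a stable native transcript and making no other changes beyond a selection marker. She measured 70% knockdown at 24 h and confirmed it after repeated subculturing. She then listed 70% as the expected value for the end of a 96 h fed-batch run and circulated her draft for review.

The forecast should be lowered. Her subcultures were all sampled young, whereas silencing in Schizochytrium declines within a run despite a stable promoter. The host's lack of RNA-dependent RNA polymerase, which amplifies silencing, may be responsible. Introducing that enzyme restores about 20% at 96 h, suggesting a provisional forecast of 50% (70 − 20) to 58% (70/1.2). Because this correction is indirect, she should mark it as an estimate and measure lipase mRNA against the parent at 96 h if her conclusion depends on it.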